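A vial can stay purple after an hour in ethanol meant to dissolve the stain from its bacterial film. Treated films may retain more dye than controls, so reading only the liquid hides a real increase. An extract reports only what its solid lets go.

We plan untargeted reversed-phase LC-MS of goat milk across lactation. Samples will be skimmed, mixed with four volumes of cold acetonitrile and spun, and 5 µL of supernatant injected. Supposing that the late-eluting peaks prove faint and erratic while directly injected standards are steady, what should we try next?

Again a solid is left unread, and compounds that favour it will be underestimated.

| Stained film | Milk |
|---|---|
| Ethanol extract | Supernatant |
| Film in the vial | Protein pellet |
| Retained dye | Possibly, bound hydrophobic metabolites |

Changes across lactation could therefore be obscured. Films are extracted again with acid, but here the known remedy precedes separation.

Serum or plasma adjusted to 1% (v/v) formic acid before acetonitrile yields more signal in both polarities and steadier replicates, especially in positive mode. Lower concentrations underperform, and acidifying finished extracts does nothing for intensity. Milk may differ, particularly as acid curdles casein. Try 20 µL of 10% acid in 180 µL of pooled milk, vortex, and add 800 µL of solvent. Against five untreated replicates, five acidified ones should show stronger, steadier peaks without losing priority compounds before you switch.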